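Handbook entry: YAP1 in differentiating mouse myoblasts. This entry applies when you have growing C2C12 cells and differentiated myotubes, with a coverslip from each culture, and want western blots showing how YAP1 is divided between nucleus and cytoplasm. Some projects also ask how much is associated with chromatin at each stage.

1. Fractionate normally for localization, because this generally tracks nuclear YAP1 shifts.
2. Compare with immunofluorescence, because YAP1 can leak during extraction. Labs see differing losses for unknown reasons.
3. If visibly nuclear YAP1 blots as soluble, or you need harshly washed chromatin, first treat intact cells with the cleavable crosslinker DSP (1 mM in PBS, 30 minutes, room temperature) to trap complexes.
4. Quench with Tris and extract with 6 M guanidine to remove background.
5. Rinse the pellet and heat with DTT to free YAP1.
6. Check actin depletion and a DSP-free control, since success is not guaranteed.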